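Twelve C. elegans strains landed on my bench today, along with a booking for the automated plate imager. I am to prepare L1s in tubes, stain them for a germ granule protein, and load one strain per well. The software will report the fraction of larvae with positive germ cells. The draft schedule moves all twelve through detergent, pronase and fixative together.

A larva scores positive only if antibody gets inside, so each well's score partly reflects digestion. Outwardly normal strains can require anywhere from 7 to 30 minutes of pronase, and a shared stop could leave some sealed and others shredded. I will stagger small batches, examine 1–2 µL per tube every few minutes, and quench each when fragments and free cells start accumulating. Anything still intact at 30 minutes gets flagged as a failed preparation if unstained. That range reflects one lab's experience, so I will pilot all twelve first.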